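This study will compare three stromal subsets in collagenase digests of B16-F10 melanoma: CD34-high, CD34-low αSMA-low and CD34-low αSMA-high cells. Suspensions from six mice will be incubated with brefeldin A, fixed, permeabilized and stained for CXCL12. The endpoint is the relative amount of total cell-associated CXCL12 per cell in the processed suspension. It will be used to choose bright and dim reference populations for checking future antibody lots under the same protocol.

The permeabilized stain alone will be used. A parallel stain of intact cells becomes necessary when CXCL12 brightness is taken to identify producers, because the strong signal of CD34-low αSMA-low fibroblasts in these digests lies mostly at the cell surface. A production claim for those cells would also need independent evidence, such as RNA.

Our endpoint, however, is total cell-associated protein. CXCL12 on the membrane belongs in that total along with CXCL12 inside, and the permeabilized stain detects both. A population can serve as a bright reference whichever cell made its chemokine and whenever the protein became attached.

For each mouse, we will gate viable single cells, take the median CXCL12 fluorescence of each subset, and subtract the median of that subset's background control. Digestion time, incubation time and instrument settings will be held constant. Subsets will be compared within mice, and values will be reported as total cell-associated CXCL12 signal. The consistently highest and lowest subsets will be adopted as the reference populations.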